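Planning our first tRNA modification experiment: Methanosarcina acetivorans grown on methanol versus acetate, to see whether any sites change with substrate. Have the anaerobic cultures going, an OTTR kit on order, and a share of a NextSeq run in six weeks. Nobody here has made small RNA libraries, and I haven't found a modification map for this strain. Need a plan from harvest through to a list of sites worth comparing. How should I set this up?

I'd compare four independent cultures per substrate and build the map from your own misincorporation data.

1. In weeks one and two, harvest adapted cultures at matched exponential phase. Acetate cultures grow much more slowly, so prioritize them. Chill, pellet and freeze, keeping spare pellets.

2. Extract with TRIzol, deacylate at pH 9 for 30 to 45 minutes at 37°C, and enrich RNA under 200 nucleotides. Check it on a urea gel.

3. In week three, practice OTTR on spare RNA and commercial yeast tRNA, whose known sites test your pipeline. Gel purify away adapter dimers.

4. In weeks four and five, make all eight libraries together with minimal PCR. Include the yeast control and, ideally, a few unmodified transcripts to measure background.

5. Request about five million reads per library, at least 100 bases long, and confirm index compatibility with the facility now.

6. Map to mature GtRNAdb sequences, removing introns, adding missing CCA ends and collapsing duplicates. Check that pyrrolysine tRNA is included. tRAX is a suitable pipeline.

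7. Shortlist sites with at least 100 reads per sample and reproducible mismatch above background (adjusted p < 0.05) in either condition. Also require rates above 10% at G or C and 5% at A or U, because unmodified G and C in archaeal OTTR libraries often exceed 5% and still test significant. Check these starting cutoffs against your controls, and keep weaker significant sites as moderate-confidence candidates. Test across replicates with false discovery correction, prioritizing shifts over ten percentage points.

Many modifications, including pseudouridine, are largely invisible this way, so save RNA for nucleoside LC-MS.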